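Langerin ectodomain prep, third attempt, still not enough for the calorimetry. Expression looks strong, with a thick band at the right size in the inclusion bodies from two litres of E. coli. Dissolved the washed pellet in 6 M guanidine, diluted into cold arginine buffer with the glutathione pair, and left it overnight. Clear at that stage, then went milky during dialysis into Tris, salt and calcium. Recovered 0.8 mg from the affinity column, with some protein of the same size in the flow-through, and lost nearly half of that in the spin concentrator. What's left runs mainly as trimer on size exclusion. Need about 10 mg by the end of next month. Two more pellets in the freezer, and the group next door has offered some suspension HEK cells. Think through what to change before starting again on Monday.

My best bet is that misfolded protein stayed soluble in arginine and crashed as it left, so I'll fix the refold first. The trimer suggests the construct is sound.

1. I'll solubilise part of one pellet with fresh 10 mM DTT, clarify it and measure protein, since incomplete reduction and overloading both encourage aggregation.
2. I'll screen small dropwise refolds at 0.025, 0.05 and 0.1 mg/ml, with and without 5 mM calcium, for two to three days. Calcium may help the lectin domain fold, and DTT carryover should stay around 0.1 mM or less.
3. I'll step arginine down through 0.2, 0.1 and zero molar, keeping 150 mM salt and the pH away from the pI, then score by EDTA-elutable protein from mannose resin.
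4. I'll reload the old flow-through onto fresh resin with calcium. Binding means overloading or fast flow, while no binding suggests misfolding.
5. I'll elute in small fractions and concentrate in short spins with mixing, checking for precipitate. For calorimetry, I'll dialyse back into calcium and dissolve the ligand in that dialysate.

At this yield both pellets give under 1 mg, so I'll also accept the HEK cells and start a secreted construct on Monday, switching if the screen doesn't project 10 mg within two weeks. If single-site affinity is enough, the isolated carbohydrate recognition domain is my easier fallback.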